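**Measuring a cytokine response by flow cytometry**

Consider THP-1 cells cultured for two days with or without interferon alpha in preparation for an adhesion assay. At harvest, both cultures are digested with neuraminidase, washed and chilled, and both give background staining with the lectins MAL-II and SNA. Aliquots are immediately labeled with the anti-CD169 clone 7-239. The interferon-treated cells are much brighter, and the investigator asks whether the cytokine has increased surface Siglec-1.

Fluorescence tracks the amount of an antigen when the antibody has equal access to it in every sample. For Siglec-1, that condition can fail if one sample bears more sialic acid than another. The receptor binds these sugars on its own membrane and becomes partly hidden from 7-239. A comparison of digested with undigested cells would therefore mix accessibility with abundance, and would need a less sensitive clone, such as 7D2, as its reference.

In the present example, both cultures were digested, and the lectins confirm that both were stripped. Any difference in sialylation that interferon might have produced was erased before the antibody was added. The samples can be compared directly.

The calculation is the standard one. Using a saturating antibody concentration and fixed instrument settings, obtain the median fluorescence of live single cells and subtract the matching background. Divide the interferon value by the unstimulated value, or report the two separately if the latter is close to zero. An increase that holds across independent cultures shows that interferon has raised surface Siglec-1.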